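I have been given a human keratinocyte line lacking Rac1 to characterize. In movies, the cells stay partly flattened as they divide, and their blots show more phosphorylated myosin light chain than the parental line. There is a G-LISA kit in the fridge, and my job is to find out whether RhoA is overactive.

First, I need G2-enriched dishes of both lines beside the asynchronous ones. Rac1 loss can raise RhoA just before mitosis, which a mixed lysate would dilute. I'll pilot about 9 µM RO-3306 for 16–20 hours, confirm comparable enrichment by DNA content, and lyse on ice before any release, since the lines may reach mitosis at different speeds. Then I'll compare genotypes within each condition over three independent experiments. Evidence for G2 specificity is narrow and keratinocytes may differ, so I'll also test G1/S with a double thymidine block.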